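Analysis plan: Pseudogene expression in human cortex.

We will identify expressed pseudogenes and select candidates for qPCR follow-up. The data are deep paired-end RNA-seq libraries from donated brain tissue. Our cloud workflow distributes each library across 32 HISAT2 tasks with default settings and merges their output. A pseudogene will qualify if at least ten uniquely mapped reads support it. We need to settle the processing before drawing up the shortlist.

Align each library in one multithreaded process before applying the ten-read threshold. If that is impractical, use the fewest chunks possible and hold that number constant.

Our shortlist depends on what counts as unique, and splitting loosens that label. HISAT2 remembers junctions from earlier reads, which seems to widen a read's possible placements more than it narrows them. A task that has missed a junction can therefore present a multimapper as unique. A read fitting both a pseudogene and its spliced parent could plausibly be affected.

With 32 tasks, we would anticipate about 2% more unique reads and about a tenth fewer secondary alignments. Routine quality control would pass, since alignment rate should rise by less than a tenth of a point.

These overall estimates are provisional and do not predict individual loci. We will therefore process one typical library both ways and report 100 × (merged − unsplit) / unsplit for each count. Candidates that qualify only in the split run will be treated as unsupported.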